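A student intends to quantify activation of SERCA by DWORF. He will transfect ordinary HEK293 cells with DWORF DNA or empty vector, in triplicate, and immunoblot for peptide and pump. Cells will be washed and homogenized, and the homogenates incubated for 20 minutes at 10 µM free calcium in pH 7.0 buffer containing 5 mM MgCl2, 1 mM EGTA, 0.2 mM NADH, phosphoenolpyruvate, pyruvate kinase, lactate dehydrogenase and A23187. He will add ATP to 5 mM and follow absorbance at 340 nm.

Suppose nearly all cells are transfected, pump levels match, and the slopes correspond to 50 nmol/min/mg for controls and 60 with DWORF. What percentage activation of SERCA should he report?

This assay couples ADP production to NADH oxidation. Pyruvate kinase uses ADP to make pyruvate, and lactate dehydrogenase reduces that pyruvate, consuming one NADH per ATP hydrolysed. The slope at 340 nm therefore counts every source of ADP, plus any direct oxidation of NADH. A23187 prevents calcium from building up inside vesicles and slowing SERCA, but does nothing to make the signal specific.

Could the other activities be small enough to ignore? In purified muscle sarcoplasmic reticulum, where SERCA is the dominant protein, they might be. Ordinary HEK293 cells, however, contain only modest amounts of endogenous SERCA, and their homogenates include mitochondrial ATPase, plasma membrane calcium pumps, myosins, nucleotidases and NADH oxidases. These probably account for most of the slope. Matching pump levels on a blot does not reveal SERCA's share.

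Having the same background in both groups does not solve this, because it cancels from the difference but remains in the denominator. For illustration, if SERCA contributes 10 of the control's 50 nmol/min/mg, an extra 10 means 100% activation. If it contributes 25, the same increase means 40%. Both calculations also assume that the whole increase belongs to SERCA, which has not been tested.

He therefore cannot report any percentage activation of SERCA. He can say only that total NADH consumption was 20% higher with DWORF, subject to the variation among his triplicates.

He should assay each homogenate with and without about 1 µM thapsigargin, take the difference as SERCA activity, and compare those differences between groups. Coexpressing SERCA2a and preparing microsomes would help lift the signal above background. He should also measure across a range of free calcium concentrations, since 10 µM is nearly saturating and would miss a change in the pump's apparent calcium affinity.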